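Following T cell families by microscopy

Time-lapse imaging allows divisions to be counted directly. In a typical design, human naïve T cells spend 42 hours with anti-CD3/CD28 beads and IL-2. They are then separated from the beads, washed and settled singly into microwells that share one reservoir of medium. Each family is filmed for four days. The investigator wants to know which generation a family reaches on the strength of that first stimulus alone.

A quick estimate from cultures given only IL-2-blocking antibodies would rest on a few survivors, because many deprived families die before their final generation is established. Fill the reservoir instead with medium containing anti-IL-2 (MQ1-17H12, 5 µg/mL), basiliximab (1 µg/mL) and recombinant IL-2 (31.6 U/mL). Although the cytokine exceeds the antibodies' neutralizing capacity, under CD25 blockade it supports survival and leaves division essentially unchanged. These doses have limited validation, so film an antibodies-only chamber alongside. Supplemented families should last longer without reaching higher generations at matched times. If they divide more, lower the dose.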